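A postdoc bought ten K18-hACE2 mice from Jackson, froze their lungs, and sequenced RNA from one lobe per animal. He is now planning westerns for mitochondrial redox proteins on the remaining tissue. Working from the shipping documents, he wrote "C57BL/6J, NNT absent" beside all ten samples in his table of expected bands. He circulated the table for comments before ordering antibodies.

The NNT prediction should read "unknown until genotyped." K18-hACE2 began on C57BL/6J × SJL/J, and SJL/J has a functional gene. Buying directly does not guarantee the deletion, and the entire shipment could express NNT.

He can run PCR for both alleles on each lung or use his existing reads. For the reads, he should obtain exons 2 and 9 from a full-length Nnt transcript, verify that his exon 9 is in the deleted region, and count pairs in which either mate has an exact 31-base match. His gene count table cannot answer this, as the deleted allele is also transcribed.

Where both exons are well supported, he should predict full-length protein and drop any claim of pure C57BL/6J. Where exon 2 is abundant and exon 9 is missing, he should predict none, provided depth is adequate. To check, he multiplies the exon 2 count by the exon 9 to exon 2 ratio from similarly prepared carriers and halves it. The answer must comfortably exceed five. Anything doubtful goes to PCR before he fills in that row.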